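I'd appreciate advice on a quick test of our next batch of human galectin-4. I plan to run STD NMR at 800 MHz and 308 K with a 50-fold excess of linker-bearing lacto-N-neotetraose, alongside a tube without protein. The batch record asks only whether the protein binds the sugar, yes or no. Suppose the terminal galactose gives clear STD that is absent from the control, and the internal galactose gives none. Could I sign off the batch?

Yes, you could. A blank residue causes trouble when you want to map an epitope or rank parts of a ligand. Galectin-4 broadens the internal galactose of this sugar so severely that its STD is unmeasurable, and a percentage map would make it look uninvolved. For that kind of work you would need to compare line shapes with and without protein before interpreting the gap.

Your record, however, asks only whether the batch binds. Clear, protein-dependent STD on the terminal galactose shows that saturation is passing from protein to sugar. That positive signal answers the question, and losing another residue's signal does not weaken it.

Run the two tubes with the same buffer, ligand concentration and acquisition settings. Confirm that the difference peaks match the terminal galactose assignments and appear only with protein. File both spectra, and word the entry as "binds the tetrasaccharide by STD NMR". You need no normalization or residue-by-residue analysis. If the spectra look as you describe, sign off the batch.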